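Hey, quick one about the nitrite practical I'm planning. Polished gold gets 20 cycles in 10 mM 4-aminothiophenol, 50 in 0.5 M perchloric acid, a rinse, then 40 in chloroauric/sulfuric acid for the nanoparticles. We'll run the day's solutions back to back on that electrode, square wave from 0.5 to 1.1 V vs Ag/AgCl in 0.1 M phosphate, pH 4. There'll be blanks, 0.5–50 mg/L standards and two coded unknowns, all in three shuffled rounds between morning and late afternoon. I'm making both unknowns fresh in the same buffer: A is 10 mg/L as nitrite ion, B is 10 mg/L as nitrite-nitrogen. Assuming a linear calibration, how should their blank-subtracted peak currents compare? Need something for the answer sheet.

I'll put both unknowns on the same basis first, since the electrode responds to the amount of nitrite. A is 10 mg/L divided by 46.0 g/mol, or 0.217 mM. B counts only the nitrogen, so it is 10 mg/L divided by 14.0 g/mol, or 0.714 mM. That makes B about 32.8 mg/L as nitrite ion, and both fall within the standards, assuming those are expressed as the ion.

I do wonder whether the coating will drift over a day of sweeps to 1.1 V, where gold can begin to oxidise and the film could age. But these are clean buffer solutions, and nitrite oxidises to soluble nitrate, so there is little to foul the surface. To erase the difference, sensitivity would have to fall by about 70% specifically whenever B was measured. Three shuffled rounds spread gradual drift over both unknowns, and the repeated standards will reveal it. Even a 10% sensitivity mismatch would leave the ratio between roughly 3.0 and 3.6.

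Then I think about the solutions standing at pH 4, where roughly 15% of the nitrite is nitrous acid, which can slowly escape or decompose. That fraction is the same in both, and with fresh, dilute solutions kept capped, I would expect losses far too small to change the comparison.

For the answer sheet, I'd write: "B gives about 3.3 times the blank-subtracted peak current of A, because 10 mg/L nitrite-nitrogen equals 32.8 mg/L nitrite ion, using the mass ratio 46/14." Students should read about 10 mg/L for A and 33 mg/L for B from the nitrite-ion calibration.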